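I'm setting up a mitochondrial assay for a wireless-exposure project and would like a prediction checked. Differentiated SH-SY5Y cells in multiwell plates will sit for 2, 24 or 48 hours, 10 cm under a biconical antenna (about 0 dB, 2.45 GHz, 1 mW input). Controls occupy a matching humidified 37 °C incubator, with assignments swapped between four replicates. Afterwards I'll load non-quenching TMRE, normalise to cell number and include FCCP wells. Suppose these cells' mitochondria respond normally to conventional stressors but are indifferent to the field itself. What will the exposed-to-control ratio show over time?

Non-quenching TMRE accumulates in mitochondria according to their membrane potential, so the signal per cell falls when they depolarise. If the field itself does nothing, a difference between groups would have to come from something that accompanies the exposure. The obvious candidate at 2.45 GHz is heat, since medium absorbs microwaves and these cells would respond to thermal stress.

There is very little power available, however. Spreading 1 mW over a sphere of 10 cm radius gives about 8 mW/m², so a plate of roughly 0.01 m² intercepts around 0.1 mW. Reflections from the incubator walls could raise that, but the cultures cannot absorb more than the 1 mW supplied. A plate loses heat to its surroundings at roughly 0.1 W per degree, so even absorbing the entire output would warm it by only about 0.01 °C. That rise would level off within tens of minutes and would be no larger at 48 hours than at 2. Heat stress needs something on the order of a hundred times more warming.

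Ordinary differences between the two incubators will exceed this, and swapping the assignments balances them across your four replicates. Changes with culture age are shared by the time-matched controls, and normalising to cell number takes care of differences in seeding. FCCP should sharply reduce the signal in both groups, confirming that you could detect depolarisation.

Expect an exposed-to-control ratio of about 1.0 at 2, 24 and 48 hours, with ordinary replicate scatter and no trend over time.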